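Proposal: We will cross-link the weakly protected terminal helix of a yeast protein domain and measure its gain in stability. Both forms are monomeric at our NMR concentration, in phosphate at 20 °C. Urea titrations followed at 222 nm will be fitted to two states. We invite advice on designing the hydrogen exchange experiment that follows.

Review: Self-association is the usual objection, but your proteins are monomeric. My concern is that the number of states is dictated to the fit, which must bend its free parameters around anything omitted. Memory researchers meet this when they preset how many spots in a picture attract recalled dot positions: neighbouring regions merge and get misplaced.

Your terminal helix may melt separately, yet its ellipticity will be counted within one transition. Securing it could therefore greatly inflate the apparent global gain while barely slowing the core. This probably happens in insulin; in your domain it is a suspicion to test.

Treat the predicted slowing as a likely ceiling. Sample both forms identically, from a quarter to three times the parent's core half-life, plus a few late points. Under EX2 conditions, calculate the global gain from the most protected amides alone. Record early spectra for sites near the cross-link, where the effect may be larger.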